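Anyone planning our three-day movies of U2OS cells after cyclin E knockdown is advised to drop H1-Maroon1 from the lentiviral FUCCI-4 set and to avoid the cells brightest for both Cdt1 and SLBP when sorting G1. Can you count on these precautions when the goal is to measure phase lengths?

You can count on retaining four-phase staging and removing a late-cycling population. The deletion is not proven to ensure normal growth.

1. Delete H1-Maroon1 before packaging, because it may slow proliferation and the other reporters suffice.
2. Compare counts with parental cells over three to four days. Proceed if they match, and otherwise reconsider viral dose, selection and the remaining reporters.
3. Exclude double-bright cells, because they express quiescence or senescence markers and can stay arrested for days.
4. Collect low-Geminin, low-Cdt1, moderate-SLBP cells to start the movie with cycling G1 cells.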